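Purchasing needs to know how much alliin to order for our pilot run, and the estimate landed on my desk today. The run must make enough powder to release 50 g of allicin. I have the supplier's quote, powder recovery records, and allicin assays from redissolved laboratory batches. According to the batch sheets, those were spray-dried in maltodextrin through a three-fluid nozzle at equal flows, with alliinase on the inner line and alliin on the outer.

These assay values come from wetting finished powder, so they mainly count alliin that survived the dryer. Anything converted in flight became unstable allicin that I cannot expect to recover.

That makes the line assignment my first concern. The enzyme sat in the part of each droplet that dries last, and alliin probably diffused in and reacted. If I simply scale these numbers, I may build in a loss of a fifth or more and buy at least a quarter more alliin than necessary. Alliinase survives mild drying in maltodextrin well, so keeping it inside gains us little.

I will request a batch with alliin on the inner line and enzyme on the outer, keeping the outlet at or below 50 °C. The effect is not established across dryers, so I will assay both versions an hour after dissolving them, alongside a matched blend of separately dried ingredients.

Then I can divide 50 g by the confirmed grams of allicin per gram of alliin, and again by fractional powder recovery. The theoretical factor of 0.46 puts the minimum order near 109 g.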